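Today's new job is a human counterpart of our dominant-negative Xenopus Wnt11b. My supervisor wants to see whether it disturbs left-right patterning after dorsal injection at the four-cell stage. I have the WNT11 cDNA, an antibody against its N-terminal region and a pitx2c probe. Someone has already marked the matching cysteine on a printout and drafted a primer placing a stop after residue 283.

One primer is too few. Keeping that cysteine doesn't ensure a strong inhibitor: removing 12 more residues helps the human protein while hurting the frog one. I'll make 283, 271 and a neighbor, all stopping cleanly. I favor 271, though it isn't a proven optimum.

Siblings will get equal mRNA doses, with full-length WNT11 and the frog reagent for reference. I'll divide each human band by its loading control and compare with full length. The keeper should accumulate well and increase absent pitx2c. Mostly bilateral staining would point to overactivation.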